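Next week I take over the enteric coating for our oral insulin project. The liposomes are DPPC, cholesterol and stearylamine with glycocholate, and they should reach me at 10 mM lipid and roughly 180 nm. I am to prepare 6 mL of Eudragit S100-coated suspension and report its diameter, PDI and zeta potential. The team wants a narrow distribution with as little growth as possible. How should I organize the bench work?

The choice I most need to get right is how fast the liposomes go in. My instinct is to drip them, but this formulation comes out smaller and more uniform at 250 µL/s, even if the size of the benefit is uncertain. Trying 5, 20 and 50 µL/s would only reassure me falsely, since those rates give much the same product.

First, I'll record size, PDI and zeta potential before coating, so that I have a baseline.

Second, I'll dilute 1.5 mL of stock to 3 mL with its own buffer, giving 5 mM lipid. Added at 10 mM, it would clump visibly.

Third, I'll prepare 3 mL of S100 at 2.5 mg/mL in 100 mM phosphate, pH 8, and set it stirring on ice at 1000 rpm.

Fourth, I'll deliver the 3 mL of liposomes in 12 seconds and keep stirring for 30 minutes. Putting liposomes into polymer keeps the polymer in excess from the outset.

Fifth, I'll repeat the measurements. Growth of about a third would put me near 240 nm, and PDI should be a little above 0.1. A reversed charge will confirm coating, but I'd get that with slow addition too, so size and PDI decide whether the batch is good. Electron microscopy is a useful further check because clusters can hide behind a low PDI.

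If aggregates persist, I'll hold the stirring speed and dilute the liposomes further. I can also ask for more stearylamine, up to 7:3:3 DPPC, cholesterol and stearylamine by moles. After that, I'll test S100 on either side of my starting concentration. It clumps the liposomes at 0.25 mg/mL and does better up to at least 2.5 mg/mL, but I can't assume that more will keep helping.

For Monday, I'm reserving a pump that can deliver 15 mL/min, which gives me the 12-second addition.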